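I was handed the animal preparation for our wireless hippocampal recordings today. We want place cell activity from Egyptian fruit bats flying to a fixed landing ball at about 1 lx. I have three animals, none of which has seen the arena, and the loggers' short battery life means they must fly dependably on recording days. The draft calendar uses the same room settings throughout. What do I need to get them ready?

I need the lights up first. These bats can fly to a familiar spot in near darkness yet may never learn it there, probably because they map the room by eye. Copying the recording conditions could leave me with no trained animals.

I will teach them at about 28 lx until each lands on 80% of trials two days running. Then I will dim to 1 lx, move nothing, and require that score again before recording. The evidence is slim, so I will follow each bat's daily scores through the change.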